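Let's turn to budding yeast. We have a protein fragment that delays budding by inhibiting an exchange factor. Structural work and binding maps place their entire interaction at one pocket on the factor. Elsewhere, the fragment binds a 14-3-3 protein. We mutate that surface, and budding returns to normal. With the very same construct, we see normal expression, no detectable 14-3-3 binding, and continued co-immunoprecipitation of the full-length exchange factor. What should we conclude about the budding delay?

Accept the full-length binding control, and conclude that the evidence supports a requirement for 14-3-3 binding. Let me take you through how to get there.

First, count the contacts between inhibitor and target. This is the step that decides how much you can trust the control. If there were two, our mutation might break one while the other carried the target onto the beads. You would see a band, assume target binding was intact, and perhaps blame the wrong interaction. You would need to remove each binding region in turn to find out. But here the whole interaction lies at one pocket. If that contact were gone, no second site would be left to hold on. We can therefore read the band in the usual way, without making a deletion series.

Second, make sure that the protein on the blot is the protein whose function you tested. A mutation can behave differently in an isolated domain and in a longer fragment. We used the same construct, so that condition is met.

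Third, look at the inputs and the ordinary controls. A scarce protein might fail to inhibit simply because there is too little of it, but ours is expressed normally. As in any immunoprecipitation, run wild type alongside it and include an untagged strain to exclude sticking to the beads.

Fourth, put the observations together. The mutant keeps its only target contact, loses 14-3-3 binding and stops delaying budding. Write that down, and say that it supports a role for the 14-3-3 interaction in inhibition.

Finally, keep your claim within the measurement. A band does not tell you that affinity is unchanged, and you would need a binding titration to check that. Nor have we distinguished recruiting 14-3-3 from sequestering it. For the question we asked, though, the standard control has done its job.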